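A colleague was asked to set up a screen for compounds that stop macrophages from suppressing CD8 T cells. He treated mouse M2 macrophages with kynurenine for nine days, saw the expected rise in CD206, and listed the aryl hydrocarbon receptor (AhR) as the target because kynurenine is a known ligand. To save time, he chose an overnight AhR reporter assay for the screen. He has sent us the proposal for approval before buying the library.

The purchase should wait, because the culture has not established the target. Over nine days, macrophages can turn kynurenine into quinolinate, which is the more likely driver of CD206. Its proposed pathway runs through NMDA receptors and loss of Foxo1 to PPARγ. An overnight AhR reporter could miss inhibitors of both the conversion and that pathway.

He should repeat the culture with vehicle, kynurenine and equimolar quinolinate, running all three in the presence and absence of UPF648, a kynurenine 3-monooxygenase inhibitor. Mass spectrometry must show that the drug reduces quinolinate formation. Since his goal is T-cell function, he should also wash the macrophages and measure CD8 proliferation in co-culture. He can start near five T cells per macrophage and adjust until controls barely suppress.

If the drug disables kynurenine and quinolinate restores the phenotype, the screen should cover quinolinate production and signaling. He should knock down the NMDA receptor before adopting it as a target, since its support comes chiefly from drugs. AhR has not been excluded, and it would move up the list, along with other metabolic branches, if kynurenine stayed active under effective inhibition.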